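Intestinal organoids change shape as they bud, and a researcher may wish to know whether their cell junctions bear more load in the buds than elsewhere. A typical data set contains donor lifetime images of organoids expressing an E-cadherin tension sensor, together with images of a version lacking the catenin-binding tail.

A measured lifetime reflects construct conformation and background fluorescence as well as force. Tailless controls therefore need verification before subtraction. Most truncations read shorter than their sensors, although exceptions occur at the mouse nuclear envelope. Compare the means, confirm junctional localisation, and check that the control stays constant across the organoid. Include donor-only organoids for zero FRET, and show that blocking Rho-kinase lowers the sensor's lifetime towards the control's.

Keep probable autofluorescence out of these comparisons by fitting the fast lifetime field-wide, fixing it locally, and quoting only the slow component.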